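Dear colleague,

One fragment of the protein Alix grips its viral partner Gag in two places. A mutation can destroy one grip, and the pair will still come out of a cell extract together. You discover the loss only by using a version of Gag from which the other site has been removed.

Plant biologists find that an immune receptor can remain associated with a pathogen protein even after the domain that recognises it is cut out. The remainder of the receptor is enough. With either protein, taking away the obvious source of a signal leaves a less obvious one at work. I had both in mind when thinking about your project.

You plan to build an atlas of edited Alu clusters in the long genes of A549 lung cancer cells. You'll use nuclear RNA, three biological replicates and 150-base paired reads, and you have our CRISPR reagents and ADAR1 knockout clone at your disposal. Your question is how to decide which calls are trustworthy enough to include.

It would be easy to take away the best-known editor and distrust whatever stays. But a read no more identifies its enzyme than a band identifies its contact. ADAR1 is your first grip and ADAR2 your second, although here the backup is a separate protein, so removing it takes another gene deletion. Filtering with our clone alone could leave your atlas badly short of intronic clusters.

Please don't treat that clone as a blank. Even in a non-neural line, ADAR2 can sustain nearly half of clustered Alu editing, spread over most edited transcripts and concentrated in introns. Other groups' experience varies, so find out what holds in ours.

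Knock out ADAR2 in the clone and sequence all three lines. In pooled wild-type data, merge regions of the same mismatch type within 100 nucleotides, and start by requiring five sites per cluster. Admit well-covered clusters whose editing falls by 85% or more in the double knockout, whatever the single shows. Then use the single to say how much of each depends on ADAR1.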